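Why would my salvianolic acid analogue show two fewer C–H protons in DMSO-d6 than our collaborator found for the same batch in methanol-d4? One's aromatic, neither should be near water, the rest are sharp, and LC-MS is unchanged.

Most likely both protons are still there, but broadened into the baseline in DMSO-d6. Unchanged LC-MS and a full count in methanol argue strongly against a structural change. If you have an aryl ether next to a carboxyl, suspect its oxymethine and the aromatic proton ortho to the linkage. The mechanism is uncertain, but I'd consider these causes, in order:

1. Conformational exchange or aggregation. DMSO's viscosity and hydrogen bonding can slow interconversion, selectively broadening protons whose shifts differ most between forms. Warming or dilution may restore them.
2. Trace paramagnetic metal or partial salt formation. Iron or copper bound at a catechol or carboxylate can erase nearby signals. A trace of EDTA addresses metals, while a little TFA in a separate portion tests for mixed protonation states.
3. Deuterium exchange, but only if your material was recovered from methanol-d4. Activated positions can take up deuterium and lose it again during LC. Standing in ordinary methanol should reverse this.

Start by adding a few microlitres of D2O to the existing tube and reacquiring. OH signals will vanish, and the missing protons may emerge as broad singlets. Expand the vertical scale and integrate around your collaborator's shifts, allowing a few tenths of a ppm either way. If protons or carbons remain missing, run proton, HSQC and HMBC spectra at about 55 °C, then a proton spectrum at 25 °C to check reversibility. Keep the heating brief. Don't rely on an empty HSQC, since broad signals often vanish there too.

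If nothing restores them, run fresh solid in methanol-d4 on your own instrument. If that gives the full count, report those data and note the solvent dependence.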